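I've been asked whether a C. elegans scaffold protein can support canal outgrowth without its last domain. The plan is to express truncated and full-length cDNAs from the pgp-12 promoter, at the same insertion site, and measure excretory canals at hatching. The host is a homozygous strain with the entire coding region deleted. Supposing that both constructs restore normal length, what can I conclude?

The obvious worry is that a leftover native fragment could complement the truncation, but the deletion leaves nothing to make one, in mothers or embryos.

What gives me more pause is using a supposedly cell-specific tool early in development. Such tools can reach cells that their original description missed, whose contribution then gets assigned to the intended cell. Since pgp-12 is expressed in other embryonic tissues, rescue at hatching wouldn't prove action within the excretory cell.

But that error requires a claim about place, and mine is about the protein. My constructs may well be expressed elsewhere. Whichever cells do the work in the truncated line, they have only the truncated version to do it with.

I'll keep pgp-12 and run the comparison as designed. If both rescue, I'll write that the domain is dispensable for outgrowth to hatching under these expression conditions.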